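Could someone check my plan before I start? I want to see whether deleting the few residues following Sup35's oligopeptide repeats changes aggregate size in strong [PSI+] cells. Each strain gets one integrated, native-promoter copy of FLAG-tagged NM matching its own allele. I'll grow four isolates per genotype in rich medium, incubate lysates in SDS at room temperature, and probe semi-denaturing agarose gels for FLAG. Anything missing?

Best answer: The usual objection would be massive tracer overexpression, but one copy under the native promoter takes care of that.

I'd look instead at the fact that both genotypes are observed only through something that intervenes in them. A measuring aid can override the very step at which two systems differ, however evenly you apply it. Cardiac physiologists meet this when they pace cultured heart cells: a genetic difference in beat duration can disappear, probably because the stimulus arrives before the cells' starting voltages diverge.

Your intervention is NM, which co-assembles with the full-length protein. The deletion by itself makes aggregates slightly larger, but with matching NM that difference can disappear. One unproven explanation is that the fragment attracts chaperones and makes up for weak fragmentation. All four isolates could then agree on a false negative.

So you are missing the strains without NM, because neither modest expression nor a matching deletion makes it inert. Compare those first, at matched protein levels, using Sup35 antibody. If you need an epitope, put a small one between the M and C domains of matching full-length Sup35, and check on the same gel that the shift keeps its direction and rough size. Until then, report overlapping smears only as "no detectable difference in the presence of the fragment".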